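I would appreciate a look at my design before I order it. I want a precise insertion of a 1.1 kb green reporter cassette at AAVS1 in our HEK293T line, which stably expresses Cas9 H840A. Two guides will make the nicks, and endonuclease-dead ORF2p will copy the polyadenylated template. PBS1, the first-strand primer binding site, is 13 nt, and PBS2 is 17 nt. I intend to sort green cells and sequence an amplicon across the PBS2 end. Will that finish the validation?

It will not, because you would be reading the end that is nearly always right. With this design, about half of PBS1 junction reads carry indels, even in green cells.

1. Make both sites 30 nt. Expect about four clean PBS1 reads in five, with insertion still of the order of 1% of cells. Avoid 50 nt, which lowers the rate. Extending only PBS1 is not known to suffice.
2. Edit independent pools, sort them, and sequence the two junctions separately. For each, divide indel-free reads by total junction reads.
3. Cut gels generously and use wide analysis windows, so that longer and shorter alleles are counted.
4. Compare common faulty alleles with the entire RNA, tallying insertions and deletions apart. Look for the segment between PBS1 and the tail, extra As, duplicated PBS1 and 40–80 bp deletions.
5. Confirm the payload with long reads spanning the insert.

If too many errors remain, different guides are worth trying, though they may not help. Accept the design once both ends and the yield suit your purpose.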